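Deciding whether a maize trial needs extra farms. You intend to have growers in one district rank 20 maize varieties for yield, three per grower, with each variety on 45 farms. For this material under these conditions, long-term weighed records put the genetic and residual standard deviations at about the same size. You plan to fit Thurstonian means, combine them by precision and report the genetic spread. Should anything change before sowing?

No change is needed. Estimates of genetic spread from rankings tend to fall short when the genetic standard deviation is about twice the residual one or larger and there are too few farms. Your ratio is near one, and it comes from weights, so it has not been pulled down by an earlier ranking analysis. At that ratio, varieties trade places often enough to reveal the gaps between them, and 45 farms each is comfortably above the 30 or so required.

Allocate the packets across 300 growers so that all varieties are connected and appear equally often. Fit the Thurstonian model with the residual standard deviation fixed at one, and extract the variety means and their sampling errors. Pass these to your usual random-effects fit, then take the square root of the between-variety variance. This gives the genetic standard deviation in units of the residual standard deviation.

Keep the trial at its planned size, and publish that value and its interval without any correction.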